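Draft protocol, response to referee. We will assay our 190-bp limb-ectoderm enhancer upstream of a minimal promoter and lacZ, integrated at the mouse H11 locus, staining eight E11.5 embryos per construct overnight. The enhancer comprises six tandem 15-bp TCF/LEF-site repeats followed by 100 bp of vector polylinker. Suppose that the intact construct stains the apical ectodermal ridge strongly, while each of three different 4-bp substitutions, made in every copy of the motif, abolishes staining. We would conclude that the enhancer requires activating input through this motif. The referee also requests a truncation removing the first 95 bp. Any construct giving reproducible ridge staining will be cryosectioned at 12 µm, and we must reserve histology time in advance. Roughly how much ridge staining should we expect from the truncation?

Six repeats of 15 bp occupy the first 90 bp, so removing 95 bp takes out every TCF/LEF site and 5 bp of polylinker. Although the referee's construct keeps half the length, it is just 95 bp of polylinker ahead of the minimal promoter. My first expectation is no ridge staining, but I am predicting a deletion from substitutions, and they are not quite the same manipulation.

The substituted constructs keep most of each repeat, so could they be silent because something still represses them? TCF/LEF proteins can repress without beta-catenin, and a substitution can accidentally create a repressor site. But three different substitutions are unlikely all to create or selectively preserve repression. Even if they did, lifting it would give ridge staining only if the remaining DNA supplied a ridge activator. I have no reason to expect that of polylinker, which was present in all three silent constructs.

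The deletion also creates a new junction and brings upstream sequence 95 bp closer to the promoter. A chance binding site is possible, but it would be a poor replacement for six tandem sites, and such a small shift is unlikely to recruit a neighbouring enhancer. With random integration I might expect an occasional embryo to stain through a position effect. Here all constructs sit at H11 with the same promoter, and the mutants show that this arrangement gives no ridge signal at E11.5 even after overnight staining.

None of these gives me a credible source of ridge activity once the repeats are gone. I expect essentially no ridge staining, most likely zero of eight embryos, and I am highly confident that there will be no reproducible signal. I would make the truncation for the referee and reserve no cryosectioning time for it.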